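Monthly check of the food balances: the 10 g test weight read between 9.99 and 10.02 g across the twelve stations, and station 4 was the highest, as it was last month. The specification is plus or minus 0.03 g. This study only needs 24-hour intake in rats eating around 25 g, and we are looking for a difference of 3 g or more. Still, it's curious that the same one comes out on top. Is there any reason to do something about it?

No, all twelve stations are within specification, so carry on using them. The largest error is 0.02 g, which is 150 times smaller than the difference you want to detect.

Station 4 may well read slightly high, as balances often have a small, stable calibration error. The same station would also come top again about one time in twelve by chance. Even if the error scales with load, it amounts to only 0.05 g on a 25 g intake, and a fixed offset cancels when you subtract one weighing from another.

Log the result and recalibrate if it drifts beyond 0.03 g. Spilled chow will affect your measurements far more than this.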